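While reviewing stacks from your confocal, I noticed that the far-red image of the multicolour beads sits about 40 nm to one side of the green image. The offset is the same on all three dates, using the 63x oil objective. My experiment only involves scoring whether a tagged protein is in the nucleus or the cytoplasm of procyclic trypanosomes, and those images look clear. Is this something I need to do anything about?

No, you can carry on scoring as you are. A procyclic nucleus is roughly 2 to 3 micrometres across, so 40 nm is about 2% of its width at most, and well below the confocal's lateral resolution of around 200 to 250 nm. It cannot make a nuclear protein look cytoplasmic, or the reverse.

A small offset between green and far-red is normal, even with good optics, and getting the same value on three dates suggests that the system is stable. Just keep the figure in your notes. It would only need correcting if you later measured distances between spots or fine colocalisation, in which case you could register the channels using beads imaged with the same settings.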